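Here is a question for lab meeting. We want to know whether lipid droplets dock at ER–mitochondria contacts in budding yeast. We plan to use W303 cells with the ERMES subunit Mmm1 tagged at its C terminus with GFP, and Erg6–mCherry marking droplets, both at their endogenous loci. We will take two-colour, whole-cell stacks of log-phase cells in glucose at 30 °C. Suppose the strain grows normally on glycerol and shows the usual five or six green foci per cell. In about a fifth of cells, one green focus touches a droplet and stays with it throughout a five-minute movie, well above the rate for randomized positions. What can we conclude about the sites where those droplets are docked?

The association itself looks convincing. A droplet and a focus can overlap by chance in a small cell, but staying together for five minutes, well above the randomized rate, is harder to explain that way. Endogenous tagging limits overexpression artefacts, and normal growth on glycerol with the usual number of foci argues against a seriously impaired Mmm1 fusion. Bleed-through should affect droplets generally, rather than just one in an occasional cell.

The next step is to get from a green focus to an ER–mitochondria contact. That is normally reasonable, because most Mmm1 foci are assembled ERMES complexes. But you are looking at one focus out of five or six, in a fifth of cells, which is only about four percent of all foci. The marker could be right more than nine times in ten and still be wrong about every focus you have selected.

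That would be a remote worry if these were a random sample. Instead, you picked them because they touch a different organelle, which is just where an exception might occur. Mmm1 is anchored in the ER and reaches mitochondria through its partners. Droplets arise from the ER and remain connected to it, so a cluster of this lipid-binding protein could plausibly sit at an ER–droplet junction with no mitochondrion present. Neither of your colours reports mitochondria.

The healthy growth doesn't resolve this, because the remaining foci could supply all the ERMES function the cells need. Nor does persistence, since either kind of junction could be stable. None of this shows that the foci lack mitochondria, but both arrangements would produce your movies.

I would conclude that droplets associate stably with a small subset of Mmm1-containing sites, presumably on the ER, whose identity as ER–mitochondria contacts is not yet established. I am confident of the association at light-microscope resolution. Before calling these three-way contacts, repeat the movies with the mitochondrial ERMES subunit Mdm34 in a third colour, and ask whether the droplet-associated foci contain it as often as the other foci in the same cells.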